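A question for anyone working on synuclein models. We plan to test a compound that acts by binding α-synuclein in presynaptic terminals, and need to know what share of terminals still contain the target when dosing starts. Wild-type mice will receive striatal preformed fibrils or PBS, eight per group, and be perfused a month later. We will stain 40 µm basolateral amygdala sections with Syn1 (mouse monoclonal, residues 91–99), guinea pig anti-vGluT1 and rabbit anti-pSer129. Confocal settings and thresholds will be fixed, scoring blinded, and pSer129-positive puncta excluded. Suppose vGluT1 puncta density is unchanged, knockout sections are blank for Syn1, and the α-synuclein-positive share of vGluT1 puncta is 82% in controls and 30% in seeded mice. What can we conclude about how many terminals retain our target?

The share falls from 82% to 30%, and the tempting reading is that most terminals have lost their α-synuclein. Let us follow how a terminal comes to be scored negative.

It could not simply have died, because it would then leave the count, and vGluT1 density is unchanged. The anti-mouse secondary could bind endogenous immunoglobulin, but blank knockout sections argue against that, and extra background would raise the positive share. Antibodies may penetrate thick sections unevenly, but that should affect both groups similarly at matched depths. Blinding and fixed settings make scoring drift unlikely, although a dim terminal can fall below threshold without being empty.

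Now consider the fibrils. They can draw soluble protein away into inclusions, which would truly deplete terminals. They also refold the protein they recruit. Residues 91–99 lie at the edge of the packed fibril core, so aggregation can hide the very site Syn1 needs. A terminal holding aggregated protein could therefore look like an empty one. The knockout cannot settle this, since it shows only that the signal is specific.

Does excluding pSer129 puncta rescue us? It removes phosphorylated deposits, but small or unphosphorylated aggregates can remain. It also discards terminals that do contain α-synuclein, which your compound might bind. Depletion and masking would both occur mainly in seeded mice, so the PBS group cannot separate them.

I would conclude that 30% of scored terminals have accessible Syn1 epitope above threshold, and treat this as a probable lower bound on those containing α-synuclein. Before using it for dosing, stain adjacent sections with a knockout-validated antibody against an exposed region outside the core, after antigen retrieval, counting pSer129-positive terminals too. Recovery toward control values would indicate hidden protein, while a persistently low share would support depletion. I am confident that the present stain cannot establish target loss, but unsure how much of the drop is masking.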